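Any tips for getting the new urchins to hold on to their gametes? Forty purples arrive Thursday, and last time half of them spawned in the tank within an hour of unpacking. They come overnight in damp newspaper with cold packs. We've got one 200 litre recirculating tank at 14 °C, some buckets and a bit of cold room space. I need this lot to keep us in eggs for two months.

Keep them out of the main tank for the first day, and keep them cold and separated. Shipping stress and sudden warming set a few off, and spawn in shared water can trigger the rest. They probably arrive well below 14 °C.

Before Thursday, bring the tank down to 10 to 12 °C if you can, and chill plenty of spare seawater in the cold room. On arrival, measure the temperature in the box and match your water to within a couple of degrees. Rinse each animal and put it in its own tub, or three or four to an aerated bucket. Handle them gently, and isolate any with white or orange drops on top. Check often for the first few hours, and if one starts, remove it, rinse its neighbours and replace their water. Let them approach tank temperature gradually overnight, with an evening water change, then transfer the quiet ones in batches.

Any that spawn can still be useful. Collect sperm dry, as it keeps for several days at 4 °C, and use eggs that day. Once those animals have stopped for a day, put them in a labelled basket in the tank.

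Forty is a heavy load for 200 litres, so aerate well, test ammonia and nitrite daily at first, and change about a quarter of the water weekly, or immediately if either rises. Match the temperature each time. Feed kelp once or twice a week, siphon out waste and remove any animal dropping spines. If the tank ever turns milky, pull the spawners and change half the water.

To stretch the supply, inject only 0.1 to 0.2 ml of 0.5 M KCl for a partial spawn, isolate the animal overnight, and keep known females in their own basket. Ask the supplier now about a top-up at week four or five, particularly if it is late in their season.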